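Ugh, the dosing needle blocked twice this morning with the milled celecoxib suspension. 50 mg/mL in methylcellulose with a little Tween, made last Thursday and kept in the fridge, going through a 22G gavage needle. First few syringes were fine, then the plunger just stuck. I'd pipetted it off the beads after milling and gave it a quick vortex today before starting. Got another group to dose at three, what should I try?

My first suspect is stray milling beads, since pipetting often carries some over and they collect in the needle. Next are clumps or settled drug that a quick vortex didn't break up, then crystals grown during storage.

1. Backflush a blocked needle onto a dark dish. Hard, uniform spheres are beads, soft white lumps are aggregates, and needles under a microscope suggest crystal growth.
2. Bring the suspension to room temperature, vortex for a minute or two and bath sonicate for about five minutes. Keep the bath cool, as methylcellulose gels with heat.
3. Pass it through a cell strainer finer than your beads, usually 40 or 70 µm. A few beads on the mesh are fine, but much white residue means lost drug, so redisperse or assay before dosing.
4. Keep it gently stirring, fill each syringe just before use, and test several full doses through the needle before three.
5. If it still sticks, use a 20G needle if the animals' size and your protocol allow. If you find large crystals, mill a fresh batch, since exposure could change.

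Never force a stuck plunger with the needle in an animal, and have spare needles ready. Save a strained aliquot for assay, and note which animals may have been underdosed this morning. Next time, strain it straight after milling.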